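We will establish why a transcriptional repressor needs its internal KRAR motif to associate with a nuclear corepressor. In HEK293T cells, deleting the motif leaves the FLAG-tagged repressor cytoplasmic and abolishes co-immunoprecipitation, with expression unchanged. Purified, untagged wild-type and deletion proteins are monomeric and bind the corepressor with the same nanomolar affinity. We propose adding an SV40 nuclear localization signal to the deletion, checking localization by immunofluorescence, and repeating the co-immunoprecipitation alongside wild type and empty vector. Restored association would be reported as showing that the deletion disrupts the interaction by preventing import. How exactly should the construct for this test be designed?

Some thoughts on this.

The purified deletion protein binds with unchanged nanomolar affinity, so KRAR contributes little binding energy and gross misfolding is unlikely. Expression is also unchanged. That leaves failed import as my leading explanation, which fits the loss of a short basic sequence.

Could mixing after lysis spoil the test? If ten million cells each contain a hundred thousand corepressor molecules, a millilitre of lysate holds about 2 nM, and overexpressed repressor could be much higher. Binding in the tube is therefore conceivable. But the deletion already had that opportunity and failed to co-precipitate, so with the same lysis conditions I consider this a small risk.

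Next I wonder whether the added signal could supply binding itself. PKKKRKV carries five positive charges against three in KRAR. Inserting it at the deletion site would roughly rebuild the original basic patch and blur the interpretation, so I prefer a terminus. The purified proteins show there is no missing contact for it to replace. FLAG has a net charge of about minus three, and using the opposite end easily keeps those acidic residues away from the signal. One exposed copy routinely imports proteins well above 100 kDa, so I see no need for tandem copies, and the planned immunofluorescence will reveal any shortfall.

I would go ahead, keeping the existing vector, promoter, tag position and deletion junction. With an N-terminal FLAG, the construct is FLAG, the deletion repressor without its stop codon, a GGGGS linker, PKKKRKV and a stop. If FLAG is C-terminal, the signal and linker go just after the initiating methionine instead. If nuclear localization and association both return alongside the planned controls, I would be confident reporting that the deletion disrupts the interaction by preventing import.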